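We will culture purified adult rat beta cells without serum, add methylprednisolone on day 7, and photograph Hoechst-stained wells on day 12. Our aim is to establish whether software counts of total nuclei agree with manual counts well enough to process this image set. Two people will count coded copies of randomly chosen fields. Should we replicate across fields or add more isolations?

**Review.** Observer bias is the obvious concern, but the coded copies address it. The week before dosing also caught my eye, since a tissue's earlier circumstances can govern its later response. Rat visceral fat from fasted donors, for example, fails to show a usual response to angiotensin II in culture.

Here the cells may well not multiply: they can lose their proliferative response to glucocorticoids by day 6 while remaining viable, so testing drug activity requires starting by day 3 and continuing treatment.

However, this proposal makes no claim about activity. People and software will count the same nuclei, however many there are, and the verdict covers only these images. Keep the schedule, sample fields across all wells, and analyze the paired differences. Further isolations are unnecessary.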